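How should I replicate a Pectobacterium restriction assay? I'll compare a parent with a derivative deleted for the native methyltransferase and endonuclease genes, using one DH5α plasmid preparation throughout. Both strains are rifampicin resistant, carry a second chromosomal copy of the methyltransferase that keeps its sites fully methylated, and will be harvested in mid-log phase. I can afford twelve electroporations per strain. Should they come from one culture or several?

Best answer: Variable DNA quality is the common complaint, but your single preparation takes care of it.

Before replicating any knockout comparison, ask whether a stand-in could maintain the readout. Bacteria engineered to insert phosphoserine, for instance, can keep making full-length protein by inserting ordinary amino acids instead. In restriction assays, deleting the whole locus can derepress a methylation-dependent nuclease, which keeps colony counts low and conceals the lost barrier.

That requires the chromosome to lose its methylation. Your second copy preserves it, so you effectively have an endonuclease-only mutant.

Replicate in the ordinary way, with six independent cultures per strain, paired by day and pulsed twice each. Average the log efficiencies within cultures, calculate the mean paired difference and its interval, and back-transform to obtain fold restriction.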